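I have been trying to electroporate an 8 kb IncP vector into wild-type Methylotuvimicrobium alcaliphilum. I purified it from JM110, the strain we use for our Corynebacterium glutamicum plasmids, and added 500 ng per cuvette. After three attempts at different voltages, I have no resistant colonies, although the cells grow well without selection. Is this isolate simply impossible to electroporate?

Calling the isolate untransformable would blame the cells for a likely DNA problem. JM110 lacks Dam and Dcm, and losing even Dcm methylation can prevent transformation of this species.

Grow the vector in Dam⁺ Dcm⁺ TOP10, then pulse 500 ng of each preparation under identical settings, with a no-DNA control. That comparison matters because the effect has not been widely tested. Verify any colonies by PCR.

If they remain scarce, try a strain cured of the native plasmid, which may separately interfere with IncP vectors, including those introduced by mating.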